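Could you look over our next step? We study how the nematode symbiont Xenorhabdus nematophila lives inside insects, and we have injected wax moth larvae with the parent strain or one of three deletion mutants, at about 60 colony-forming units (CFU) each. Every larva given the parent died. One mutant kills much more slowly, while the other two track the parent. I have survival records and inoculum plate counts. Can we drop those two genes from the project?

Keep them until you have tested a dose that a few parent-infected larvae survive. With a bacterium this lethal, a few dozen cells can saturate the assay, probably because even a weakened strain overwhelms the larva. Your slow mutant shows only that you can detect a large defect.

First, inject the parent at about 60, 20 and 7 CFU, looking for 90–95% mortality. Doses from other insects may not transfer. Then compare all strains at that dose and at three times it, watching well past the usual killing window.

Check that empty injections cannot explain your survivors. At a mean of m cells, the fraction receiving none is exp(−m), which is about 0.1% at 7 CFU but 5% at 3 CFU. Plate every inoculum too, since a small shortfall can imitate attenuation.

At each dose, run log-rank tests against the concurrent parent, report time to death and final survival, and repeat with independent cultures. A defect seen only at the lower dose suggests a modest contribution. For now, record that no difference was detected at 60 CFU.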